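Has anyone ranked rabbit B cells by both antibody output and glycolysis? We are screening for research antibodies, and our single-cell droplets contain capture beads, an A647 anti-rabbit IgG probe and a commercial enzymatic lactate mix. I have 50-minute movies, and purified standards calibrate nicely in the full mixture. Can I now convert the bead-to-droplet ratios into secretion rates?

Sealed droplets do not necessarily keep their fluorescence. With lactate mix, many mouse B cells destroy A647, which standards miss and ratios can mask. Whether rabbit cells do is unknown, so first run yours, including the most activated, with and without mix.

Calculate each whole droplet's percentage fall from its first intensity to its lowest later one. Flag falls beyond the median plus three standard deviations of occupied, mix-free droplets. Report that fraction as having unmeasurable IgG. Discarding it can favor low lactate producers, so if it is large, use the mix-free run for population secretion.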